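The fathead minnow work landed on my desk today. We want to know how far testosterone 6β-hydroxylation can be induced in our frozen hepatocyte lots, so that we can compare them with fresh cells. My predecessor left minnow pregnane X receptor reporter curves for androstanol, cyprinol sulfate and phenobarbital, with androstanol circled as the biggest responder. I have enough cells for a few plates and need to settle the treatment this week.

I must compare all three compounds in the hepatocytes before adopting the circled one. The reporter gives me approximate dosing ranges, but its maxima may come in the wrong order, and a weak inducer could make good cells look unresponsive. With zebrafish cells I would expect phenobarbital to reach about twice androstanol's activity, with little from the bile salt. That pattern is thinly supported and may not hold in minnows, but it means the absence of the constitutive androstane receptor in fish is no reason to drop phenobarbital.

I'll bracket each reporter midpoint in fresh cells, run phenobarbital up to about 3 mM, and read activity and viability against vehicle at 48 hours. Then I'll fit rate = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration, EC50 is the midpoint and n is the slope. The highest plateau in healthy cells decides the treatment for the frozen lots.

If androstanol falls short, the cells might be metabolizing it. That is only a hypothesis, which I can check by replenishing it in parallel wells.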